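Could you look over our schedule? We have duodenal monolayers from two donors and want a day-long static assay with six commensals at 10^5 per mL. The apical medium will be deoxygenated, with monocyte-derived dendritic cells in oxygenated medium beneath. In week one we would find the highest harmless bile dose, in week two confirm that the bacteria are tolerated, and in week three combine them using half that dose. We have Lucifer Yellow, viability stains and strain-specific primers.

Move the combined experiment to week one. Either of your preliminary checks could fail even though the assembled model works, because bile and commensals can offset each other's injury under hypoxia. Halving the dose could also let the bacteria overgrow.

For each donor, set up 0, 2, 4 and 8 mM bile salts with one quarter as much phosphatidylcholine, each inoculated and uninoculated. Include dendritic cells and your final gas conditions. Extra sterile inserts in air, at 0 and 4 mM, will isolate the oxygen effect.

After a day, read viability, Lucifer Yellow permeability and basal cytokines, and use your primers for viability qPCR. Confirm that inoculation succeeded wherever a combined well is damaged.

Base the decision on the combined wells. They should match hypoxic inserts given neither bile nor bacteria, within margins drawn from your replicates. Select the qualifying dose nearest the fasting value of 4 mM, even if its sterile partner dies. Expect sensitive strains to dwindle.

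This protection has not been established across donors or communities, so evaluate your two donors separately.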